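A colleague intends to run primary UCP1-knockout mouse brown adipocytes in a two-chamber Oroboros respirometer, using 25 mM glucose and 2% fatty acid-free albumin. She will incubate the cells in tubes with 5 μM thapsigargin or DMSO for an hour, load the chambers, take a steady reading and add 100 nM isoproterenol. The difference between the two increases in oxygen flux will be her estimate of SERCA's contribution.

Her estimate will mislead, because thapsigargin drives up resting flux in these cells and spares the stimulated peak. Subtracting that higher reading creates apparent inhibition. She should load untreated cells, record their flux, inject drug or DMSO, and monitor the hour with adequate oxygen before stimulating. She should then report the peak relative to both the pre-drug and post-drug readings. Even a preserved peak might mask a SERCA share replaced by drug-induced respiration. Revise the run, and require SERCA2 knockdown and separate calcium chelation before assigning the pump a role.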